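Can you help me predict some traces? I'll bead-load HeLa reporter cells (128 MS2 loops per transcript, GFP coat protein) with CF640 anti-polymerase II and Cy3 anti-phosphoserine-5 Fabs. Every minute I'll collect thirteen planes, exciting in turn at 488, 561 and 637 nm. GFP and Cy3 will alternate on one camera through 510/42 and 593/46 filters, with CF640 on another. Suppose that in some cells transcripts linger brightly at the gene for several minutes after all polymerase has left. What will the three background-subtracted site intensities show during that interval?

With 128 loops per transcript, the GFP spot can be far brighter than either Fab signal, and it shares a camera with Cy3, so leakage is the thing to consider. To create a false polymerase signal, though, GFP would have to emit during the antibody exposures. Its emission tail does reach the 593/46 band, but you collect that band under 561 nm light, which barely excites GFP, and 637 nm excites it essentially not at all. Fluorescence decays in nanoseconds, so nothing carries over from the 488 nm exposure. Sequential excitation makes the leakage negligible.

During that interval, GFP will stay high, then fall as the retained transcripts are released. Both Cy3 and CF640 will already have dropped to baseline and will fluctuate around zero after background subtraction, without following the GFP. Fabs exchange quickly relative to your one-minute sampling, so they should not leave a lingering spot. You will see several frames of bright RNA signal with no enrichment of either total or serine-5-phosphorylated polymerase.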